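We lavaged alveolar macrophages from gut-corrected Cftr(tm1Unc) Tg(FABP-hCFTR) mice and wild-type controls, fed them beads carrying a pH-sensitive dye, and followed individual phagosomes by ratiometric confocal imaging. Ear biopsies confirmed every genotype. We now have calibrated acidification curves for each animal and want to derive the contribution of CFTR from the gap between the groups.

The gap reflects how much CFTR activity differs between groups. Each cell's supply is mouse CFTR plus human CFTR. The knockout removes the first term, but the nominally intestinal transgene supplies the second in macrophages too. If that protein works, which is plausible but unproven, the gap could approach zero even if acidification requires CFTR.

Overlapping curves therefore cannot establish dispensability. Image macrophages from transgene-free nulls and wild-type littermates instead. Before subtracting curves, verify that both terms are absent in the mutant cells, using RT-PCR for each species and an antibody recognizing both.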